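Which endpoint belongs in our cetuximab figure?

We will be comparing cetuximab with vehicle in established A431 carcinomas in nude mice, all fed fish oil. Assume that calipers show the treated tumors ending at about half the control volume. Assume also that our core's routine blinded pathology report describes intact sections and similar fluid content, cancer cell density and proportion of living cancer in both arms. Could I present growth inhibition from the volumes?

Caliper volumes come from the outside dimensions of a mass, usually as length times width squared, divided by two. They add together cancer cells, supporting tissue, dead material and liquid, so they compare cancer content fairly when those ingredients occur in similar proportions in each group.

Size becomes misleading when treatment changes what is inside. For example, in established FaDu carcinomas in nude mice on fish oil, the ACOX1 inhibitor 10,12-tricosadiynoic acid reduces non-necrotic cancer cells in sections although calipers find no difference.

You share that diet, but the pathology report you describe settles the matter. With fluid, cell density and the living share of the tissue alike in both arms, a cubic millimeter of treated tumor holds about as much cancer as a cubic millimeter of control tumor. A smaller mass then means less cancer.

So yes, use volume as your efficacy endpoint. Plot each arm over time with confidence intervals, run your planned comparison with the mouse as the unit, and report the growth inhibition as usual.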